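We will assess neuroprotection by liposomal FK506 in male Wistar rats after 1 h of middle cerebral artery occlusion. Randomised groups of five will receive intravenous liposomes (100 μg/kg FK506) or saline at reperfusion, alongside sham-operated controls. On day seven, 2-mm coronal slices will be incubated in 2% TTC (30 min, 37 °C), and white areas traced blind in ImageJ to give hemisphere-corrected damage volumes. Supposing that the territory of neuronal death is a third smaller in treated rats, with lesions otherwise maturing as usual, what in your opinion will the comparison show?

Let's ask what turns TTC red. Dehydrogenases in any living cell will do it, neuronal or otherwise. At one day, an infarct is largely metabolically silent and looks white. By day seven, macrophages and microglia have populated it and reactive astrocytes surround it, so territory without surviving neurons can stain pink or red. Thirty warm minutes gives these cells ample time to develop colour, and hemisphere correction cannot recover that territory.

Would the error cancel? We would need the same fraction hidden in both groups. However, cells invade from the margins over distances that matter in these lesions, and areas of selective neuronal death stain anyway. We are left tracing patchy residual cores, with errors plausibly rivalling our one-third effect.

Saline also leaves the lipid uncontrolled, but that affects attribution to FK506 rather than detection of protection.

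We should therefore expect small, poorly defined white areas in both groups, underestimating damage and probably blurring or hiding the real benefit. A null result would not exclude protection. For day seven, we should map neuronal loss on fixed serial sections with NeuN, supported by Nissl and Iba1 staining. If we want TTC, we should use a separate cohort at 24 to 48 hours.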